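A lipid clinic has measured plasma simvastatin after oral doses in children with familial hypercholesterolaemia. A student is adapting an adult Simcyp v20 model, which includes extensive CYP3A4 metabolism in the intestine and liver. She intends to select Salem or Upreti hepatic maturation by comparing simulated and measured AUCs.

Question 1. Why would comparing default runs mislead her?

The intestine changes too. Its CYP3A4 matures under Salem but has no ontogeny under Upreti, and gut extraction strongly affects simvastatin exposure.

Question 2. What should she run instead?

She should specify maturing, flat and Upreti gut curves for each liver option, seeking small errors that are independent of age.

Question 3. Can she simply adopt Upreti for both organs?

No. It can shrink an approximately twofold tacrolimus overprediction, but the evidence is scant and results differ between laboratories. She must test it on her simvastatin measurements.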